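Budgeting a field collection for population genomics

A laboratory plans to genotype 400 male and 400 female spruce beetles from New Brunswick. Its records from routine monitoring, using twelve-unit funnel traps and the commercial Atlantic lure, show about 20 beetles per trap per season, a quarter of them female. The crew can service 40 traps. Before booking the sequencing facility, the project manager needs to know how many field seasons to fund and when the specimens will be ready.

The planning figure comes from a frontalin-based lure used on an eastern population. Taken at face value, it gives five females per trap, 80 trap-seasons and two years of work. However, catch depends on the bait as well as on abundance, and the Atlantic lure is a poor match for what these beetles produce. A blend of MCOL, seudenol and spruce terpenes, with frontalin left out, can be expected to yield around four to ten times as many. The bait should therefore be settled before the schedule.

1. Consult local pheromone production profiles and order blends that reflect them. Here, use the eastern blend, the same blend plus frontalin to test the omission, and the Atlantic lure as a benchmark.
2. Arrange these in ten randomized complete blocks in visibly infested mature stands. Keep traps at least 15 m apart and host terpenes uniform. The ten spare traps can carry the eastern blend for collection alone.
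3. Identify and sex the catch before extracting DNA. Eastern larch beetle can be a substantial contaminant and would waste sequencing funds. Record predators too.
4. Sum counts per trap, excluding a date from an entire block if any of its samples is missing.
5. Fit a Poisson mixed model, count ~ lure + (1 | block). Examine overdispersion, then apply a likelihood ratio test and Tukey-adjusted contrasts.
6. Budget from the scarcer sex: trap-seasons = females required / confirmed females per trap.

For provisional planning, a fourfold gain would give about 20 females per trap. The requirement becomes 400 / 20 = 20 trap-seasons, which the 20 traps carrying the eastern blend could just supply in one summer, with the other traps adding a margin.

The expected gain rests on little field evidence and varies with place and year. The manager should hold a second season in reserve and confirm the sequencing date once early collections have been identified.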